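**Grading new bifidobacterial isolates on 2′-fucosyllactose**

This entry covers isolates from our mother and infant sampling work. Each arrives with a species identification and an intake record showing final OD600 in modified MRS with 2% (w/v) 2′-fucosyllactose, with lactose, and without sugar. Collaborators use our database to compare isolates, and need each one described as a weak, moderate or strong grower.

Intake readings come from a single sugar level, chosen on the assumption that excess sugar gives maximum yield. Yield can actually decline at high levels, leaving the 2% reading almost half below the peak.

1. **Test 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% before assigning weak or moderate.** This matters most, because both scarcity and excess can depress yield.
2. Fix inoculum and medium strength so that only sugar varies. Include a known utilizer, lactose and no-sugar controls for comparison.
3. Record biological triplicates for about 72 hours, because an early plateau may be temporary.
4. Plot blank-corrected final OD against concentration, then repeat independently to establish the peak.
5. Enter ODs with concentrations, the peak, any revised grade, and 1 − (intake OD / peak OD), so users can see the shortfall.
6. Investigate declines with starting and final pH, residual sugar, a lactose series and another substrate source. A simple acid ceiling predicts only a flat yield.
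7. Never apply a standard correction, because the decline is poorly understood and may not extend across strains or media.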